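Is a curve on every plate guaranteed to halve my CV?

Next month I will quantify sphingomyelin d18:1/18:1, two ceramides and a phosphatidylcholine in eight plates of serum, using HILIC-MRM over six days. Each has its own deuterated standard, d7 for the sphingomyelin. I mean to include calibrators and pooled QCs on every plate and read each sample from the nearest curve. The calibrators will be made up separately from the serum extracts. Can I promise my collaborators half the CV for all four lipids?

Your calibrators are made separately from your samples, and the nearest curve only helps if the two shift together. A change confined to the calibrators would be passed into otherwise sound results.

The layout is right, though. Slopes can drift in long HILIC batches, most often for sphingolipids, even with matching deuterated standards. A single curve then scales results by roughly the current slope over the slope used, and pooling curves leaves that trend. For sphingomyelin d18:1/18:1 against d7, your scheme can roughly halve the CV. Don't assume the same gain for the other three, or any gain where the slope is steady.

Work through these steps for each lipid.

1. Space the curves evenly, at least one per 96-well plate. Spread six QCs through each plate, or insert one every 20–30 samples.
2. Set aside sealed aliquots of one calibration series and one pooled QC extract. Inject them at the start, middle and end of the batch.
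3. Plot slopes and QC analyte/standard ratios against injection number.
4. Calculate every QC from both the first curve and the nearest, using concentration = (ratio − intercept)/slope.
5. Compare the two CVs, each calculated as 100 × standard deviation/mean.

If slopes and QC ratios travel together, use the nearest curve, which should lower the CV. If only slopes move, investigate the calibrators before applying them. If the sealed aliquots hold steady while separately prepared plates differ, look at preparation, such as how much internal standard each plate receives. If slopes and QC ratios all remain within replicate scatter, a single or pooled curve is adequate for those plates on that instrument.

Some variation will remain in any case. Agree with your collaborators on the CV that the project needs, keep your layout, and accept each lipid against that target.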